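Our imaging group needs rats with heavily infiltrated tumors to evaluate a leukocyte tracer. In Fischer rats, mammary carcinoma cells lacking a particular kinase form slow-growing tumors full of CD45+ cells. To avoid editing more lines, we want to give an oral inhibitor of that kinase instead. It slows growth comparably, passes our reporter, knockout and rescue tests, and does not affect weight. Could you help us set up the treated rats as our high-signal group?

Count the leukocytes before assigning that label, because the treated rats could turn out to be your lowest group. You might then reject a tracer that was reporting correctly. An oral compound reaches marrow and lymphoid tissue, which your edit never touched, and all your tests can pass despite immune suppression.

Ago2 illustrates the risk in mice. Its deletion can triple tumor leukocytes and restrain growth through adaptive immunity, whereas the inhibitor acriflavine can halve them and restrain growth without T or B cells. That pattern has limited support and is not consistent across laboratories, so you need to check your own compound in rats.

1. Review its selectivity profile. Activity against cell-cycle kinases, topoisomerases or anything else dividing cells need makes a fall in infiltration more plausible.
2. Run a pilot comparing inhibitor with vehicle and edited with unedited tumors. Harvest near day five of dosing, while sizes are still close, and measure CD45+ cells and subsets per milligram by flow cytometry. This is your most important measurement because it is independent of the tracer. Repeat it on your intended imaging days.
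3. Follow growth for both comparisons in normal rats and matched rats lacking T and B cells, such as a Rag2-deficient strain.
4. Within each host, divide mean intervention volume by mean control volume, and test the intervention-by-host interaction on the log scale. A ratio that returns toward 1 in deficient rats means adaptive immunity is required. One that stays just as low means it is dispensable, leaving innate effects open.
5. If dosing lowers counts, sample blood, spleen and edited tumors from dosed animals. Reductions there point beyond the kinase in cancer cells.
6. Use the inhibitor in place of editing only if it reproduces both the rise in leukocytes and the immune dependence. Otherwise, retain edited tumors as your reference and screen another inhibitor.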